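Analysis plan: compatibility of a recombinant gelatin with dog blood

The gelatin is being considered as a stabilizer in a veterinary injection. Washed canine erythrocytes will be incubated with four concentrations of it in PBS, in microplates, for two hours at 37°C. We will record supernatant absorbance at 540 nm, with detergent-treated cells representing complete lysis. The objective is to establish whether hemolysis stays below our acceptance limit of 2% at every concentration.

Each reading will combine hemoglobin released by the gelatin with hemoglobin from cells that break down unprompted. That background can be substantial in protein-free PBS, and dissolved protein can reduce it. Subtracting PBS wells could therefore remove more background than the gelatin wells contain and produce a false pass.

The primary analysis will define zero using bovine serum albumin (BSA) in the same buffer, matched by molarity at each concentration. A mass-matched series will be added if the molecular weights differ greatly. From the absorbances, we will calculate:

Hemolysis (%) = 100 × (A_gelatin − A_BSA) / (A_detergent − A_BSA).

PBS-only wells on the same plate and time-zero samples will be reported separately. We will measure the gap between PBS and BSA because its size cannot be assumed for canine cells. Agreement between gelatin and PBS will not itself count as a pass.

Since gelatin might merely protect less well than albumin, a small excess will be attributed to lytic activity only if it rises with dose and persists against a second inert protein.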